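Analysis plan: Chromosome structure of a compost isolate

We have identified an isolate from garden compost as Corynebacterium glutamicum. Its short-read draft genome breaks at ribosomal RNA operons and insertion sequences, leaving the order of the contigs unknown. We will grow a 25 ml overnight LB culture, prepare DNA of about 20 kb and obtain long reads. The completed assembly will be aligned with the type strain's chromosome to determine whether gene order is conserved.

Because mechanical disruption shears DNA and detergents alone may release none, we will use Zymolyase, whose accompanying protease may act where yeast glucan is absent. The pellet will receive 30 units of 100T grade in 2 ml containing 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Digestion will run for 30 minutes at 50°C and 3 hours at 37°C before gentle organic extraction and precipitation. As supporting evidence is sparse, we will verify size electrophoretically and include a no-enzyme tube.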